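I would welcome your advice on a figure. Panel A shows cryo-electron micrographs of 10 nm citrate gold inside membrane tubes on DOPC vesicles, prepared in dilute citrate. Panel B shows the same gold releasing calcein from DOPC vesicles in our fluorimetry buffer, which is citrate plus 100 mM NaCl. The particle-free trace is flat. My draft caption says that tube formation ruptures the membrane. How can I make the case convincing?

Your panels differ in salt, and that may decide the outcome. At low salt, this gold can be wrapped in tubes while vesicles keep their contents. In 100 mM NaCl it causes leakage, although the salt alone leaves a flat trace. You may therefore have photographed vesicles that never leaked.

The priority is to measure release without NaCl. Fill a fresh batch with 50 mM calcein in 3 mM citrate and gel-filter it into buffered sucrose. Assay it in sucrose and saline, each adjusted to the interior's measured osmolarity, with equal buffer, pH and gold per lipid. Give each medium a particle-free blank, lyse with Triton, and plot 100 × (F − Fblank)/(FTriton − Fblank). Include citrate alone, with a blank for osmotic leakage. This reproduces your imaging medium and tests for protection by sucrose.

Then image samples from both media, and check aggregation by light scattering and the plasmon peak. If dye escapes only in saline, caption the figure as wrapping at low salt and salt-dependent leakage. How salt promotes the leak remains unproven.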